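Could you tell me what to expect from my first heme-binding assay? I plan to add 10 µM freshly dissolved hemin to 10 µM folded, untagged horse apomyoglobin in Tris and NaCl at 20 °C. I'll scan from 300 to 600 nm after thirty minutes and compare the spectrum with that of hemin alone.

People usually worry about a His-tag grabbing heme, but your protein has no tag.

The single early reading does resemble a design that produces false negatives, because something still getting started looks like something that cannot happen. That requires a response slower than the time allowed. TANGO2-family proteins can meet that condition, taking over four hours to show a peak with ferric hemin, so they need six-hour dark incubations with and without 5 mM DTT.

Your protein, however, is apomyoglobin, which takes up ferric heme within seconds to minutes. Half an hour is ample. Expect a sharp Soret peak near 409 nm, easily distinguished from free hemin's broad band. Go ahead with your buffer and your thirty-minute scan, with no reductant or extended incubation.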